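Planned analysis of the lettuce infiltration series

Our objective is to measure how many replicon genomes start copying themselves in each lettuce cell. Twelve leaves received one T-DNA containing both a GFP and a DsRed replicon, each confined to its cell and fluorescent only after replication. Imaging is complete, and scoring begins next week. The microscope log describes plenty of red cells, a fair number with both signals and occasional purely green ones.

Purely green cells are scarce while red ones are plentiful, which suggests unequal founding despite the shared T-DNA. Such imbalance suppresses double positives, so an equal-share conversion could miss around half the founders.

Scorers will therefore tally GFP-only (G), DsRed-only (R) and two-colour (B) cells leaf by leaf. Under independent Poisson founding, GFP contributes a mean of ln(1 + B/R) founders and DsRed contributes ln(1 + B/G). We will present their sum and each colour's share of it, with intervals obtained by bootstrapping leaves.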